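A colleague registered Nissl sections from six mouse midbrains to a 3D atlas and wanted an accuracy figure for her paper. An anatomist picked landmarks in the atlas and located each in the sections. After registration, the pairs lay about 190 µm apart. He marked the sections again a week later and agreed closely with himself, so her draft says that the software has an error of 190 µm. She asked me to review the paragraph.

That distance, the target registration error (TRE), includes the anatomist's error, which can be several times the software's. His repeatability settles little, because he could choose the same wrong section twice.

I recommended testing both against a known answer. Reslice the atlas at her usual oblique angle and spacing. Rotate and shift each slice, add warps from her real registrations, change the contrast, and save the true section-to-atlas mapping G. Register this stack with unchanged settings, including the plane search, to obtain T. He then marks the unregistered stack blind, choosing sections himself.

For atlas landmark a, its true stack position s and his mark h, report these 3D distances in micrometres:

- Annotator error is |G(h) − a|.
- Algorithm error is |T(s) − G(s)|.
- Combined TRE is |T(h) − a|.

Each brain's real TRE belongs beside them, labelled as combined error. If it resembles his error, the evaluation probably cannot resolve anything finer. If it is much larger, she should inspect overlays. The simulated algorithm error is optimistic, since the stack has atlas anatomy and no tears.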